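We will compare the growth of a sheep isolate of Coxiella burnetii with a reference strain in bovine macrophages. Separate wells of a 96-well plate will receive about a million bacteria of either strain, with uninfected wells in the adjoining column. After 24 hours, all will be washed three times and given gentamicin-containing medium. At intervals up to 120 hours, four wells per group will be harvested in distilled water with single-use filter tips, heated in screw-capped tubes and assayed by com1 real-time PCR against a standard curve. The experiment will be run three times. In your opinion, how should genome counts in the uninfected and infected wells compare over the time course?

The com1 signal starts with about a million bacteria in each infected well. Bovine cells contain no such target, so a true signal in the adjoining column would have to be carried there. Coxiella is non-motile and does not leave with evaporating water, which makes splashes and droplets during pipetting the plausible route. Assuming roughly 100 μl per well, a stray nanolitre of inoculum would hold about ten genomes. Reaching even 1% of the inoculum would take a whole microlitre, and imitating an infection would require such transfers repeatedly. Careful handling makes that unlikely.

At 24 hours, the washes remove most free bacteria, including most strays, leaving perhaps ten thousand to a few hundred thousand cell-associated genomes per infected well as a rough estimate. Gentamicin does not destroy DNA, so dead or adherent bacteria can still be counted. Later, bacteria released into the medium or held in detached cells will be lost if that medium is discarded. These effects could shift the curves and obscure modest growth, but would not erase the gap between infected and uninfected wells.

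At harvest, water lyses the macrophages and heating releases bacterial DNA. Single-use filter tips and screw caps close the main routes of transfer at these steps. Incomplete lysis or PCR inhibition would lower counts, probably similarly for both strains, and com1 is a single-copy target in each.

The uninfected wells should therefore stay negative or near the detection limit throughout, with at most an occasional late amplification and no sustained rise. Infected wells should read several orders of magnitude higher at every time point, remaining level or rising by 120 hours according to how well each strain replicates. Growth is best compared as the fold change from each strain's own post-wash count, and which strain grows better cannot be predicted from its origin.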